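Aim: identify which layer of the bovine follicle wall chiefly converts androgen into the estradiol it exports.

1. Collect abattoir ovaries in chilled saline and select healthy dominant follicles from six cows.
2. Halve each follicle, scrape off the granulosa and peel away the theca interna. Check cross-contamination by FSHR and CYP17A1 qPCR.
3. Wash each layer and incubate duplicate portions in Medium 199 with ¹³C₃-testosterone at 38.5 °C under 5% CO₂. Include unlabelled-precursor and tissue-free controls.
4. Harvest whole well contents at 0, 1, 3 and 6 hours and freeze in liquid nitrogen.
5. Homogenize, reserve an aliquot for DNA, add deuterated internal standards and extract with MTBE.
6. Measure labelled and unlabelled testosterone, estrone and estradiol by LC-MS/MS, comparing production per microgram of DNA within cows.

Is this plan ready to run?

Harvesting whole wells combines retained and secreted estradiol, so I first considered whether that conflicts with your interest in export. Steroids leave cells by diffusion and are not held in secretory granules, so total labelled product is a reasonable measure of what each layer supplies. Chilled transport may slow the cells initially, but the time course should reveal a lag, and the qPCR addresses granulosa left clinging to the theca.

Medium 199 usually contains phenol red, which has weak estrogenic activity, but it will not register as estradiol and is unlikely to reverse a difference between layers within six hours. Plastic can take up testosterone, which the tissue-free wells will show. Theca also makes its own androgen, diluting the tracer, but measuring unlabelled testosterone and estrogens lets you see whether that matters. Aromatase removes carbon 19, so the usual labels at carbons 2, 3 and 4 survive conversion.

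The internal standards need a closer look, because they add signal as well as correcting recovery. Common deuterated forms of testosterone and estradiol carry three deuteriums, giving the same nominal mass as your tracer and its product. They nearly coelute, and a triple quadrupole cannot distinguish them when the fragments retain the labels. The standard would then read as product, while real product would inflate the standard signal and compress the difference between layers. Your time-zero wells would expose the overlap, but simple subtraction would not repair it. Even a standard with four deuteriums can receive roughly a fifth of the product signal through natural carbon-13, whereas five reduces that to roughly two percent.

I would run the plan with one precaution: choose standards at least two mass units heavier than the corresponding labelled analytes, such as estradiol-d5, and inject each compound alone beforehand to measure any remaining overlap. The risk depends on which standards you have bought, and with it settled, I am fairly confident the design will identify the main converting layer.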